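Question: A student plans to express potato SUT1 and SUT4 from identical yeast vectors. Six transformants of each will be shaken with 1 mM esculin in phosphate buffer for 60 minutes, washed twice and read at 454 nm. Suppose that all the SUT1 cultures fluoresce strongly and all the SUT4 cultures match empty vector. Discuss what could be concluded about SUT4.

Model answer: The design offers a single level of input, vouched for by a different responder. Where sensitivities differ, that level can lie above one detection threshold and below another, so a difference of degree appears absolute. Thus filaments chosen to make a rat withdraw its paw are often too soft to make it withdraw its chin while feeding, although stiffer ones succeed.

Here the concentration suits SUT1, whose affinity is high. SUT4 has low affinity and is probably mostly unoccupied. With an illustrative Km of 8 mM, it would run at 11% of its maximum, which background could conceal. Six transformants would merely repeat the false negative. The student could conclude only that uptake was undetectable under these conditions.

At 1 mM esculin, functional SUT4 can give no signal above empty vector. Since published experience is mixed, this explanation needs testing. The student should repeat at 8 mM and pH 5, with matched empty-vector cells because background may also rise. Adding 20 mM sucrose should nearly halve specific uptake, while glucose and sorbitol should do little. A continuing blank calls for radiolabelled sucrose before any claim of inactivity.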